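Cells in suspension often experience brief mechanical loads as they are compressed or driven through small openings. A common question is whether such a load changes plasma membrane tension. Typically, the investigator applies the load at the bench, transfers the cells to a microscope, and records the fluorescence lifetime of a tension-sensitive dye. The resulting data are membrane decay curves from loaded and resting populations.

Because cells can recover within minutes, the transfer may erase the response. Stain them alive with Flipper-TR, apply the load, and immediately fix in 4% paraformaldehyde for 15 minutes at room temperature. Despite the probe's reversibility, stretched membranes can still show longer lifetimes afterward. Express results relative to identically fixed resting cells.

Validation remains limited, so test your own cells by fixing an osmotically swollen sample and an isotonic one in the same way. If the swollen sample does not read higher, a negative result is uninterpretable. Fix earlier or image live.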